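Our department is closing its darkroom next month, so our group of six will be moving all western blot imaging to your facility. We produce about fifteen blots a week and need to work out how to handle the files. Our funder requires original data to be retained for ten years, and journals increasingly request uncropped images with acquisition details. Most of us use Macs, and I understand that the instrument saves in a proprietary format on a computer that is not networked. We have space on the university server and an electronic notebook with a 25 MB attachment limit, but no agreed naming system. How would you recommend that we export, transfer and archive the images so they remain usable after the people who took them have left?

I'd make the university server your master archive and keep three files for every blot: the untouched native file, a 16-bit TIFF and a small annotated preview. The TIFF is what keeps the data usable once the software is gone.

1. Agree on a naming pattern now, such as YYYY-MM-DD_initials_blot01_target_30s. Organize folders by project, with one per blot, so nobody needs to know who ran it.

2. Export before leaving the instrument, since its software may not run on your Macs. Choose the raw or analysis TIFF option, because publication exports often rescale intensities. Save each channel uncropped, including an unsaturated exposure and the marker image.

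3. Add a plain text README from a shared template, covering lane contents, amounts loaded, antibodies with lots and dilutions, instrument, software version, exposure, binning and filters or substrate. TIFF exports can lose acquisition details.

4. Transfer the same day on a facility-approved USB drive formatted as exFAT, which works on Macs and Windows. Confirm that the server copies open before clearing it.

5. Make the originals read-only and analyze copies in Fiji. Raw TIFFs may look black in Mac Preview, which is normal.

6. Put the preview, README and server path in the notebook, which will keep you well under 25 MB.

7. Ask IT for group-owned storage with an off-site backup and ten-year retention, since personal space often vanishes with the account. Check when your funder's clock starts, too.

At roughly 780 blots a year and a generous 100 MB each, 1 TB should cover a decade of imaging. If IT cannot guarantee retention, deposit each year's folders in your institutional repository. Zenodo is a good option for published blots that need a DOI.

Before the darkroom closes, take one blot through the whole process and have a colleague identify every lane from the folder alone. Repeat that check whenever someone is about to leave.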